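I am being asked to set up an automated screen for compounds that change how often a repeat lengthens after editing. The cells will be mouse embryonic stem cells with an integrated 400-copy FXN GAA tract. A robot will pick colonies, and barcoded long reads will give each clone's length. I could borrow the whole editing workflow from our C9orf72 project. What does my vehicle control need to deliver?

It needs to deliver expansions, or I cannot see a compound suppress them. That makes the enzyme my first decision. The C9orf72 workflow relies on D10A, and a nick beside this FXN tract produces no detectable lengthening. Better sequencing would not rescue an empty baseline.

I need wild-type Cas9 and one guide cutting 13 bp downstream. That leaves about 90% of clones at their original size and gives a few percent an extra 100–240 or so repeats. At an assumed 3%, 300 clones would supply only nine events, so I can afford far fewer compounds than I might like.

I also cannot treat a Rad51 inhibitor as a guaranteed control. Rad51 contributes to break-induced gains at C9orf72, but its role at FXN is unproven.

Since labs get differing results, I will first run about 96 clones apiece through mock, cutting and same-guide nicking, extending the cut group to about 300 if necessary. Failed amplifications will not count as gains. I will size the screen from the cutting yield I measure.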